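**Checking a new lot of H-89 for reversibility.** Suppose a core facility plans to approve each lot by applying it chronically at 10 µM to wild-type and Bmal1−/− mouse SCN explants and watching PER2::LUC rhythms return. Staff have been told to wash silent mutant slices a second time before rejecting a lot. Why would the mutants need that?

The cause is unknown, and the mutants may simply need more time. What happens is that wild-type explants recover immediately after chronic H-89, while Bmal1−/− explants usually restart only after a second washout. This is a qualitative finding with no measured rates. Washing again and continuing to record works whether the wash or the wait matters, so early silence is no reason to reject a lot. Try moving silent mutants to new dishes of drug-free medium three to seven days after the first wash, and judge the lot after another week of recording.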